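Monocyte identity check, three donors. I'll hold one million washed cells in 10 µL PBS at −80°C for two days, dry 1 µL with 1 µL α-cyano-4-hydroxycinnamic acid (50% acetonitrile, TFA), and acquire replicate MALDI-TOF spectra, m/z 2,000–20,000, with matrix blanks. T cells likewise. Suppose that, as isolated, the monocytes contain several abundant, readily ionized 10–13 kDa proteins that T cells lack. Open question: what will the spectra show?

My first thought is that freezing in plain PBS will rupture many of these cells. But I wash before freezing and spot the whole suspension, so released proteins stay in the sample, and the acetonitrile and TFA would break the cells open anyway. Monocytes do carry proteases, yet erasing the difference would require destroying most of several abundant proteins. That is implausible at −80°C or during a brief, cold thaw followed by acid. A little clipping is more realistic.

Next I wonder about the PBS, which leaves roughly 8 µg of sodium chloride on each spot. Salt disturbs crystallization, suppresses ions and adds sodium adducts. However, the spot also holds about 100,000 cells, or roughly several micrograms of protein. A 10 kDa protein making up even 1% of that amounts to a few picomoles, comfortably detectable with this fairly salt-tolerant method and too much for the tube wall to remove. I expect some broadening and loss of weak peaks, with the strong ones surviving.

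The matrix solution is also selective. Acid and acetonitrile separate noncovalent complexes, strip bound metals and precipitate many large proteins, while this matrix favours small ones and produces some doubly charged ions. That suits readily ionized 10–13 kDa polypeptides. If these include S100A8 and S100A9, as seems plausible, I should see separate subunits near 10.8 and 12.7–13.2 kDa, although mass alone would not identify them.

So I expect clearly different fingerprints. Monocytes from all three donors should show prominent peaks around m/z 10,000–13,000 that are absent or very weak in T cells, possibly with doubly charged partners at 5,000–6,500. Both cell types will share other peaks, relative heights will vary somewhat between donors, and the blanks should show no protein pattern. I would proceed as planned, mixing and spotting promptly after thawing.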